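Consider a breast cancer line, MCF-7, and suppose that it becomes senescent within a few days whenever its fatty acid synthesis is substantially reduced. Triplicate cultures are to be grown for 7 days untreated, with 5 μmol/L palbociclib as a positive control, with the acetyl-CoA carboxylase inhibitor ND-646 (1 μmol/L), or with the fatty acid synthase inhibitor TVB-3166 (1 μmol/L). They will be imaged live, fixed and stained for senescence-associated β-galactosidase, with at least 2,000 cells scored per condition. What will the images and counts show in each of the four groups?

Given your premise, the main question is whether both drugs suppress fatty acid synthesis enough. ND-646 blocks malonyl-CoA production and acts at low nanomolar concentrations, while TVB-3166 blocks its conversion to palmitate with a cellular half-maximal concentration of roughly 0.1 μmol/L. Serum binding or drug loss would have to cut effective exposure around tenfold to reduce even the latter to half inhibition. That is unlikely to spoil the experiment if you renew drug and medium every two or three days. Serum lipids could soften the response, but your premise already makes reduced synthesis sufficient, and seven days allows time for it to act.

The other concern is crowding. Untreated MCF-7 cells could expand roughly 30-fold or more in a week, and confluent cultures can stain for β-galactosidase without being senescent. This would have to be extensive to erase the contrast, and crowded cells would still be small. Seeding sparsely or splitting the controls, and staining at pH 6 for the same time in every group, should keep it minor.

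You should therefore see dense islands of small, proliferating cells in the untreated cultures, with few staining blue, roughly 5–10% or less. Palbociclib should leave far fewer cells, many enlarged and flattened, with a majority showing blue perinuclear staining. Both ND-646 and TVB-3166 should also give sparser cultures of enlarged, flattened cells and a positive fraction well above the untreated level, plausibly half or more as a rough estimate. The two inhibitors should agree qualitatively because they block successive steps of the same pathway, although their exact percentages and their ranking against palbociclib cannot be predicted from the information given.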